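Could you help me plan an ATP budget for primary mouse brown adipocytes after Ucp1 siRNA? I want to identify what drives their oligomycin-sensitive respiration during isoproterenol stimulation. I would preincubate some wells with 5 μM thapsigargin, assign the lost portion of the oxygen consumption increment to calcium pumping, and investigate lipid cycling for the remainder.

That could credit calcium pumping with a subtraction artifact. In UCP1-knockout brown adipocytes, thapsigargin shrinks the increment by raising resting respiration while the peak holds. Your knockdown cells need their own check.

Record a baseline, inject thapsigargin or vehicle, measure for an hour, then stimulate. Calculate the increment from both the pre-drug and post-drug rates. Even a preserved peak might hide opposing drug effects, so test SERCA2 knockdown and calcium chelation separately, verifying each. If the response withstands both, give SERCA no major share of it and pursue lipid cycling.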